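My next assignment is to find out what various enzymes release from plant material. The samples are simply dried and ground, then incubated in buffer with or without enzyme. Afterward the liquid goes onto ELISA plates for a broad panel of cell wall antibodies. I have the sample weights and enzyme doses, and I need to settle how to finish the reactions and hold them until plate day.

I should chill, clarify and freeze these digests without boiling them. With un-pretreated biomass, even 5 minutes at 95 °C can erase much of the soluble arabinogalactan and rhamnogalacturonan-I signal. Precipitation of protein-linked glycans is the likely explanation, though it is unproven. Boiling everything alike would give me consistent but depleted profiles, with no correction factor to apply.

The order is 5 minutes on ice, 15 minutes at 4,000 × g and 4 °C, cold filtration through a low-binding 0.2 µm filter, and snap-freezing in single-use portions for −80 °C storage. Thawing happens on ice, immediately before coating.

Since tissues and buffers may differ, I will run replicate enzyme-free biomass both heated and unheated, alongside enzyme-only blanks. Heat is allowed only for antibody groups where the two agree within replicate variation.

Digestion could restart in the drying wells. To check, I will add soluble substrate to clarified control and spike half with enzyme at coating. A drop means that substrate's epitopes need a heat-inactivated portion, while pectins and arabinogalactans stay unheated.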